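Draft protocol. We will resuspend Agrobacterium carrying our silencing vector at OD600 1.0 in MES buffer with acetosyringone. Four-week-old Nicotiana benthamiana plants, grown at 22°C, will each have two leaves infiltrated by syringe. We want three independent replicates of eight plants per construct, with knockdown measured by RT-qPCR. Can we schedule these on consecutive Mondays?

Comments. The timetable relies on one fairly heavy dose, and useful output can fall once a dose passes its optimum. Lysine hydrochloride, for example, forms its coloured product with glutaraldehyde more slowly in large excess, probably because of the accompanying salt.

In gene silencing, that concern arises when germinated seeds lie in bacteria for many hours. Bottle gourd treated this way silences far better at 0.4 than at 1.0, for reasons still unproven. Your plants, however, receive a single leaf infiltration, which is the very use for which 1.0 is customary. The density and timetable can stand.

1. Stagger sowing so that each replicate is four weeks old on its Monday.
2. Prepare a fresh suspension at 1.0 each week.
3. Include the usual empty-vector and bleaching controls.
4. Sample every replicate at the same interval after infiltration.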